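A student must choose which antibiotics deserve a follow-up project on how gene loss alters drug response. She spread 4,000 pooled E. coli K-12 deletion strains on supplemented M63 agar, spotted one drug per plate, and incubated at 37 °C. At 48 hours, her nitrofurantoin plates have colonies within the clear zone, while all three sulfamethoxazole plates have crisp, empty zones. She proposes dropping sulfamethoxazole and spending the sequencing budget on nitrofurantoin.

Plates like these arise as drug diffuses outward, leaving a lawn where it is dilute and a zone where it stops ordinary cells. A resistant cell in that zone shows up only after many divisions.

**Question 1. Do her plates justify dropping sulfamethoxazole?**

No. Sulfonamide-resistant mutants can stay partly inhibited and need about a week to become visible, although 48 hours generally serves for other classes. Her result is inconclusive. Crisp edges and matching replicates cannot help, because every plate was read equally early. Nor would normal growth without drug rule out the delay.

**Question 2. What should she do before allocating the budget?**

She should photograph the plates now, protect them from drying, and score them on day seven. Parent-only plates need the same incubation to reveal spontaneous mutants and growth from fading inhibition. If she has none, she should restart with both sets.

She should also check coverage. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). Ten million cells on a 10 cm plate, with a band of about 200 mm² just inside the edge, give roughly 60.

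She can then sequence up to about 48 colonies per plate and call genes found in at least two separate colonies. To validate each, she should mix it 1:500 with its parent, repeat the seven-day assay, and identify four colonies from the zone. Three or four matches strongly confirm it.

**Question 3. What if the zones are still empty on day seven?**

She may give the drug lower priority, reporting that no resistance was detected under these conditions. Tiny effects, essential genes and deletions that disturb neighbours can still be missed. Seven days rests on one species and medium, so she should use daily photographs to check when any excess over controls levels off.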